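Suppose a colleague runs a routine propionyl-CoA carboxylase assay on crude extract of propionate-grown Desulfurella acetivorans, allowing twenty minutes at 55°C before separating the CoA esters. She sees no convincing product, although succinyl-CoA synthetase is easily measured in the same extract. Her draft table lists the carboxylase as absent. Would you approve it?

That entry is premature. Limited evidence shows that these extracts can yield labeled free methylmalonate from [¹³C]bicarbonate despite scant thioester, perhaps through hydrolysis, perhaps because activity is low. Her separation misses free acid, however well the synthetase behaves.

She should follow a 0.1 mM methylmalonyl-CoA spike for ten minutes at 55°C, with and without extract, leaving out propionyl-CoA. Conversion mainly to succinyl-CoA or succinate means measuring those instead. Hydrolysis or inadequate sensitivity makes GC-MS for labeled methylmalonate worth trying. Withhold approval until she has checked recovery.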